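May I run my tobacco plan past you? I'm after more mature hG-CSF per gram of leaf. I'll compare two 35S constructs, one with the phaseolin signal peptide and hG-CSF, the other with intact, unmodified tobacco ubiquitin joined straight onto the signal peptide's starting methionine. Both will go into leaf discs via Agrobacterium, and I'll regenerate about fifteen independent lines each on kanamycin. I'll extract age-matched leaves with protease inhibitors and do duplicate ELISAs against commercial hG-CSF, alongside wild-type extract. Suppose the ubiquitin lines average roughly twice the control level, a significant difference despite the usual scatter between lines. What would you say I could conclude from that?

Let's follow the protein from the ribosome. Ubiquitin emerges first, followed by the signal peptide and hG-CSF. If ubiquitin stayed on, it could hinder targeting and leave a larger fusion that our ELISA might still count. To explain the whole doubling, that fusion would have to supply about half the signal. But plant deubiquitinating enzymes cut rapidly after ubiquitin's terminal Gly-Gly, often during translation, which is how plants process their own ubiquitin precursors. Our ubiquitin is intact, and the next residue is methionine, which is readily accepted, unlike proline. We therefore expect ubiquitin to be left in the cytosol, releasing the same precursor that the control makes.

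That precursor enters the endoplasmic reticulum, loses its signal peptide, folds and moves towards the apoplast. Some could miss the membrane or be clipped along the way, leaving immunoreactive material that isn't mature protein. However, both constructs have the same signal peptide and cleavage junction, and untargeted precursor is likely to be degraded. We have little reason to expect a large excess of such material in the ubiquitin lines.

Finally, we grind the leaves and assay them. Because both products should be the same molecule in the same compartment, extraction losses and differences from the commercial standard should largely cancel in the ratio. The wild-type extract accounts for plant background.

We can reasonably conclude that the ubiquitin construct gives about twice as much extractable hG-CSF, most likely in its mature form, provided we express the readings per gram of leaf. The significant difference across independent lines supports an effect of the construct beyond insertion position. A western blot showing the same band near 19 kDa, without a fusion roughly 11 kDa larger, would be sensible confirmation. The result doesn't identify why yield rose, and claims about the exact N-terminus or biological activity would need their own assays.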